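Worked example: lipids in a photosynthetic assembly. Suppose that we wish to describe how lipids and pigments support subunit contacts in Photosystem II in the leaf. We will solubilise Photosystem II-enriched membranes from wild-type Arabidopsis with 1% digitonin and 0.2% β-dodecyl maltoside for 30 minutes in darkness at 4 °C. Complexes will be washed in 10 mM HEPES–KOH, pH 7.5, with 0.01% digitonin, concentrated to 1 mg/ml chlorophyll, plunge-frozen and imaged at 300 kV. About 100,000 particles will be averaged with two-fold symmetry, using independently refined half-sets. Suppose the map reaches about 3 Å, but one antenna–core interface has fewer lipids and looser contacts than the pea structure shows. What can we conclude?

Before reading that interface as a feature of the leaf, consider what it has been exposed to. Digitonin is mild in the sense that it keeps large assemblies together, but it is also a rigid steroid with a bulky sugar head. It can enter lipid-filled clefts, replace lipids or peripheral pigments, and wedge subunits apart, while dodecyl maltoside helps extract the lipids. Antenna–core contacts are especially vulnerable because they depend on a few lipids and pigments with little direct protein contact. Only a few substitutions would produce your observation, and 1% digitonin is about 8 mM, followed by washes that supply detergent but no lipid. Cold and darkness limit damage without preventing this exchange. The risk is easily as large as the effect, and the pea structure, prepared differently, does not control for it.

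The wash buffer also matters. With so little salt and no magnesium, calcium or stabilising osmolyte, it screens charges poorly and may weaken antenna association or release extrinsic oxygen-evolving subunits. I would rank this second, but missing lumenal subunits would be a warning.

Finally, two-fold averaging can blur an interface that differs between the two sides, making mobile or partly occupied lipids disappear. This could lower your lipid count, although it is less likely to explain a well-resolved shift of the antenna. Agreement between half-sets shows reproducibility, and both halves share any extraction artefact.

You can conclude that this interface is looser, with fewer ordered lipids, in your detergent-extracted particles. You cannot assign that to Arabidopsis in the leaf or to a species difference, and detergent remodelling is the likeliest explanation. Inspect the gap for flat steroid densities with attached sugars, which may be recognisable at 3 Å, and refine without symmetry. Then compare with a digitonin-free Arabidopsis preparation matching the pea detergent and buffer, supported by lipid and pigment analysis.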